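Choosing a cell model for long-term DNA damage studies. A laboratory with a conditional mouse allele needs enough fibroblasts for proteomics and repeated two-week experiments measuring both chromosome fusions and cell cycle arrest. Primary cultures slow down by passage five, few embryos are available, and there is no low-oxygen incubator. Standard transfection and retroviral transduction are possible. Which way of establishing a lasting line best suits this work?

I'd immortalize early-passage MEFs by removing p19Arf. Arf drives culture senescence in mouse fibroblasts but is largely dispensable for p53 activation by DNA damage, so the cells grow indefinitely in normal oxygen and can still arrest.

At passage 1 or 2, freeze some primary cells and transduce the rest with a retroviral shRNA against the Arf-specific exon 1β, sparing p16. Select with about 2 µg/mL puromycin for three days, then passage until untransduced controls have senesced. CRISPR against the same exon is a good alternative if knockdown proves unstable. Make pools from two or three embryos and add inducible CreER, including a Cre-only control.

The other routes suit you less well:

- SV40 large T is fastest and excellent for fusions and bulk material, and makes a useful companion line if arrest leaves too few metaphases. It inhibits p53 and Rb without removing them, so severe, sustained damage such as telomere uncapping can still induce p53 targets and stop proliferation. If your allele causes such damage, it could serve for arrest too. The response may be dampened, so first check Cdkn1a, Mdm2 and colony formation against undeleted controls.
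- Removing p53 is reliable, but sacrifices G1 arrest.
- Spontaneous 3T3 immortalization takes months and unpredictably loses p53 or Arf.
- Telomerase alone won't work, since these cells aren't limited by telomere length.

Before scaling up, check ploidy, background fusions, and p21 induction and loss of EdU incorporation after 5 to 10 Gy. Bank many early vials and return to them every 10 to 15 passages, since p53 can still be lost. Confirm key arrest results in your frozen primaries.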